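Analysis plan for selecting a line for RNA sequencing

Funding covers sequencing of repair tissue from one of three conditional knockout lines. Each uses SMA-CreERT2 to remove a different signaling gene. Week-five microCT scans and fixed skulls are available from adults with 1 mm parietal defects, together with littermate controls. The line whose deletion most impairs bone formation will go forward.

Lines will be ranked by new bone lost where the driver recombines. Whole-region microCT will be secondary, because the largely untargeted dural surface contributes around 60% of new bone, compressing differences until noise could decide the ranking.

Injured reporters receiving identical tamoxifen will define the targeted sites. On central sections, we will trace outer periosteal, leading-edge and dural new bone separately, excluding the original cortex. Per-mouse means will be compared with littermates at each site. Selection will follow the proportional deficit at targeted sites and its uncertainty, with dural area as an internal comparison.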